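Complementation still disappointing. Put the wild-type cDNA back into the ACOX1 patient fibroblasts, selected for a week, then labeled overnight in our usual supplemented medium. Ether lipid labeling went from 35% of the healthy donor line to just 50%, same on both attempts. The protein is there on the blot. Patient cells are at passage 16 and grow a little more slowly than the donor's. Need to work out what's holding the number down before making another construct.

My best bet is that only some of the cells are corrected. A blot can look convincing with a minority expressing, and going from 35% to 50% is what I'd get if roughly a quarter were fully rescued. I'll hold off on a new construct and check these in order.

1. The pool may be mixed. I'll co-stain ACOX1 and PMP70 and count cells with peroxisomal signal. If few have it, I'll reselect alongside an untransduced kill control, sort, or transduce again.
2. The protein may be present but inactive. The roughly 50 kDa processed band would support import, whereas only the 72 kDa form and diffuse staining would suggest mistargeting. I'll check the map for a C-terminal tag or 2A remnant masking the targeting signal, and confirm the isoform, since the two differ in substrate preference.
3. The cells may need longer, or different medium. Stored very long chain fatty acids may clear slowly, and lipid supplements could maintain the load or compete with the label. I'll allow another two weeks, take them off antibiotic for the last few days, and compare our usual medium with and without supplements in all lines. If it contains added palmitate, I'll read ether PE and PC separately and judge the construct without it. In HeLa cells, palmitate can restore ether PE labeling despite a beta-oxidation defect and lower ether PC labeling in healthy controls, which would blur complementation if fibroblasts do the same.
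4. The donor may be the wrong ceiling. Primary lines differ, and slower cells at passage 16 may simply label less. I'll compare two or three donors at similar passage and confluence, include empty-vector patient cells, and normalize to total phospholipid.

The stain and another look at the blot come first because they take only a day. If most cells have properly targeted protein, the deciding test is peroxisomal beta-oxidation with deuterated C22:0, or C26:0 lysoPC as a simpler but slower-responding readout. If that has normalized, the construct works and the remaining gap lies in recovery time, medium or cell background.

I'll only rebuild if targeting is wrong or beta-oxidation stays low in expressing cells, and then I'd use untagged ACOX1b under a moderate promoter in the earliest passage we have.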